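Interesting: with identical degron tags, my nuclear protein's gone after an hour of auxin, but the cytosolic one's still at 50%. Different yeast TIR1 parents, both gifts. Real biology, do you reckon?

Possibly, but I'd bet on the TIR1 parents first, since AID can work well in both compartments. These are the causes I'd consider, in order:

1. The TIR1 constructs may differ. Expression varies a lot with promoter and copy number, and some versions carry a nuclear localisation signal, which could favour your nuclear target. Others are fused to Skp1, which can slow depletion in budding yeast, so prefer plain TIR1 if speed matters more than some basal loss. Ask for both maps or sequence the cassettes. Check that your conditions suit each, too: a GAL promoter needs galactose without glucose, and F74G is designed for 5-Ph-IAA.
2. Location may contribute. Even with the same TIR1, a cytosolic protein can clear more slowly than a nuclear one and need two to three hours.
3. The cytosolic protein may be more abundant or made faster, outpacing degradation. Stronger TIR1 expression usually helps.
4. Its tag may be poorly accessible, or some of the protein may be sheltered in a complex. Try a longer linker or the other terminus.

The cleanest test is to put each target into the other parent, then blot all four strains at 0, 15, 30, 60, 120 and 180 minutes in the same medium. If slow depletion follows the parent, use the better one for both. If it follows the protein, the difference is real, though two proteins can't tell you that location is the reason.

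While you build those, run the longer time course on your existing strains. A continuing decline suggests you just need more time or TIR1, whereas a plateau suggests a protected pool, ongoing resynthesis or cells that have lost TIR1, so test a few fresh colonies.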